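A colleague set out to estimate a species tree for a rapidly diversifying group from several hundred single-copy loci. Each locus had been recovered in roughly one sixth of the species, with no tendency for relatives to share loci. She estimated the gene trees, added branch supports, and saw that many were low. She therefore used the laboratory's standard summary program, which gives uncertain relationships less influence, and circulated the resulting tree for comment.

Her program, hybrid weighted ASTRAL, is a sound default when random omissions reach about 60% per locus. Hers are near 83%, where its lead over unweighted ASTRAL-III may turn into a deficit. Low supports alone do not justify weighting.

The main revision is to repeat the inference with Asteroid, unweighted ASTER and ASTRAL-III. She should use the trees saved before supports were added, since that step can impose arbitrary resolutions on identical sequences. Weak branches can stay. Among these three programs Asteroid tends to do best, and any clade on which they differ should be reported as uncertain.

If further trimming leaves under a tenth of the species per locus, ASTRAL-III also becomes suspect, and she should expand its search with Asteroid's splits. Support-weighted ASTRID would take priority if loci were confined to particular lineages, which hers are not.

Her circulated tree may still be right, as the reversal is thinly documented and could depend on software version. Replicated simulations using her own pattern of absences would show which program recovers a known tree most closely.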